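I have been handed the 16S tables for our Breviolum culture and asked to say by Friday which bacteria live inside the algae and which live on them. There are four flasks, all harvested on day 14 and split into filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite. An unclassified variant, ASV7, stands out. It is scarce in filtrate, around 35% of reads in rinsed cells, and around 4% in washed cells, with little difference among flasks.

My first impulse is to write "epibiont," but an internal bacterium could produce these numbers too. It could divide inside the algae and have a more plentiful extracellular stage, or the hypochlorite could be damaging its DNA through the host wall. All four flasks would share either effect, so their agreement settles nothing. I cannot treat 4 divided by 35 as the fraction inside.

The firm comparison is rinsed cells against filtrate, which supports association. On Friday I will write: "ASV7 is closely associated with Breviolum (about 35% of reads after rinsing and 4% after hypochlorite), and its location is unresolved. The reduction could reflect surface attachment, an intracellular organism with an extracellular stage, or internal DNA lost during washing."

Two checks can start now. I will build a tree, because placement among chlamydiae or another obligately intracellular group would point toward internal replication. I will also submit leftover DNA for 18S sequencing, in case a stray protist is the real host.

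Most of my effort belongs in imaging, since that answers the question. I need an ASV7-specific probe for fluorescence in situ hybridization (FISH), plus an antisense control. I will collect confocal stacks and inspect orthogonal views, because a spot on the wall can look internal from above. I will request transmission electron microscopy for confirmation.

A large read share may mean few bacteria per alga, so I must screen plenty of cells. Digital PCR and FISH flow cytometry will give me bacteria per positive cell as taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive), attached ones included. I also need earlier and later harvests, as day 14 may be unrepresentative.

I will not adjust the counts for bleach damage. That mechanism is only proposed, the precedent is thin, and ASV7 may really sit outside.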